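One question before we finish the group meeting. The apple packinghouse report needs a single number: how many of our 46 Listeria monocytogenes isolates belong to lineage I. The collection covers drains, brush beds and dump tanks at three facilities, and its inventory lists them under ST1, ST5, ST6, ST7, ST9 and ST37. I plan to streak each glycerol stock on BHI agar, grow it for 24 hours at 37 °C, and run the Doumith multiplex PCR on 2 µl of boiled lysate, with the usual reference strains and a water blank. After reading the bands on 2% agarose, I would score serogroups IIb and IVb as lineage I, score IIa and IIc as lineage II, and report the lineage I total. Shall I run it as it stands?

The PCR reports serogroup, so my first concern is whether serogroup tracks lineage in this collection. In a very diverse set it could fail, because some lineage III and IV strains give misleading or unassignable patterns. But ST1 and ST6 are normally IVb and ST5 is IIb, all lineage I, while ST7 and ST37 are IIa and ST9 is IIc, all lineage II. Every listed type falls on the correct side of the scoring rule.

What about the IVb variant that carries an extra lmo0737 band? It could confuse scoring, but it is mainly associated with other clones, such as ST382 and ST554, and would show up as a distinctive pattern. I see no reason to redesign around it.

Next I consider the lysate. Too much brings inhibitors and too little loses bands, and a missing band could change a call. Still, 2 µl from fresh BHI growth is routine, and the prs band exposes a failed reaction. Confusing IVb with IIb, or IIc with IIa, would not even alter the total. The reference strains show that each target amplifies, and the blank covers reagent contamination. A much thinner gel would blur the small products and a much denser one would crowd the large ones, but 2% suits these bands of roughly 370 to 900 base pairs.

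Is the work redundant, then? The inventory already predicts the answer, namely the number of ST1, ST5 and ST6 entries. However, one modest PCR run establishes that count from the stocks themselves, which is reasonable for a reported figure, and I expect the two to agree.

I am highly confident that the method will give the right lineage I total. Yes, run it as it stands.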